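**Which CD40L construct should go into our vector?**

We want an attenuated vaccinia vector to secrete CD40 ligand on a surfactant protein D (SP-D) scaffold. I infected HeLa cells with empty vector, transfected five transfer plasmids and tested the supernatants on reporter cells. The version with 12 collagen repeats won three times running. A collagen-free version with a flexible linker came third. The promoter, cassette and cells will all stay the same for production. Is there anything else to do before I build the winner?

**Best answer**

Build your third-placed design at the same time, keeping its N-terminal peptide and coiled coil so that it still oligomerises. Collagen-containing SP-D fusions can win a plasmid screen and then be poorly expressed from the viral genome, even with identical cassettes and cells. Activity per volume is roughly concentration times activity per unit protein, and your repeats cannot reveal what concentration the recombinant will deliver. Another collagen design is a poor backup because both may fail together.

Verify the sequences, titre both stocks and infect HeLa cells side by side, matching multiplicity and harvest time. Titrate the supernatants alongside saved screening samples, scoring the dilution factor that gives a fixed, unsaturated signal. Check whether the ratio between designs has changed. On a reducing CD40L immunoblot, weak bands indicate low yield, while normal bands with little activity suggest faulty function or assembly.

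Keep the recombinant with reproducibly higher activity per volume, provided it replicates like empty vector. Evidence for this reversal is narrow and its cause is unknown, so your favourite may still win.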